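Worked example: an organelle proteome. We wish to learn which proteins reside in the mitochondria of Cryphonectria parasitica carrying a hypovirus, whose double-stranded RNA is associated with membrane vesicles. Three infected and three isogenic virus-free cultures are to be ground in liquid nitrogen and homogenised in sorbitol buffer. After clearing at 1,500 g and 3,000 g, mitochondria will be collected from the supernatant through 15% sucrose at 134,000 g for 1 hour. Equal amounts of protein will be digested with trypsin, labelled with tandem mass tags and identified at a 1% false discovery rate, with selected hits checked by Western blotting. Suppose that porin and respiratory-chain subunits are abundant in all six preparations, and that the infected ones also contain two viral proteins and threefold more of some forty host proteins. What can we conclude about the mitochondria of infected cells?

Suppose the forty proteins were reported as mitochondrial and later proved to lie elsewhere. Abundant porin and respiratory subunits would have shown only that mitochondria were present. The false discovery rate concerns identification, and Western blots of the same preparations would confirm abundance without testing location.

The step these controls cannot see is the collection spin. After clearing at only 3,000 g, an hour at 134,000 g through 15% sucrose pellets small membrane vesicles along with mitochondria. Hypovirus infection multiplies the vesicles that carry its RNA and replication proteins, so the virus-free cultures cannot control for them. A rise in vesicle protein from roughly 2% to 6% of the preparation would triple their constituents while barely changing the mitochondrial markers. This is likely here, and it would explain both the viral proteins and the shared threefold increase.

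The data therefore show only that these proteins are more abundant in a crude membrane pellet from infected cultures. They do not establish viral import or altered mitochondrial composition, and co-sedimenting vesicles are the likelier explanation. Mitochondria should be pelleted at about 12,000 g and banded on a density gradient, with each candidate tracked against porin, a trans-Golgi marker such as Kex2, and viral double-stranded RNA. Candidates that follow porin can then be confirmed by microscopy.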